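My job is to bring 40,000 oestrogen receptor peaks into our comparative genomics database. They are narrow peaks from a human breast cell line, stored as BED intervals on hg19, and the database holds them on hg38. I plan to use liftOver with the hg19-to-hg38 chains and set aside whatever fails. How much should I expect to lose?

An off-by-one error is the familiar worry, but BED is the convention that liftOver expects.

I do pause at letting one set of precomputed matches decide what survives. Where sequences have diverged a long way, matching is hard and different procedures miss different things. From human to mouse, liftOver rejects many peaks that an independent multispecies alignment can place, so its failures alone can't be called non-alignable.

These, though, are two assemblies of one species. The sequence is nearly identical almost everywhere, and this is the task that liftOver was made for. I expect to lose very few peaks, mostly where the assembly was revised.

I'll run it with the default settings, note the number unmapped, and load the converted peaks.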